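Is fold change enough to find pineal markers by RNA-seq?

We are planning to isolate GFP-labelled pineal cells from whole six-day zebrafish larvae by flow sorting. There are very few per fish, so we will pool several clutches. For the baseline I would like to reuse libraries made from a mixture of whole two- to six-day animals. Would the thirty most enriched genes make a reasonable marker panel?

They could describe the wrong organ. With a reporter for neuromast and olfactory accessory cells, microarray comparison against mixed-stage larvae puts pancreatic enzymes first, even after GFP-versus-PE gating. Some genuine markers come in near ranks 100 to 150 or lower.

Will that extend to pineal cells and sequencing? My guess is that it could well, as you also start from whole fish and a partly younger baseline. Where would the enzymes come from? I would suspect faintly fluorescent pancreatic cells in the gate, or everyday carry-over magnified by a baseline poor in pancreatic RNA.

Make a whole six-day reference, which costs little. Sort transgenics and reporter-negative siblings with identical settings, then assay elastase 2 and a known pineal gene by qPCR in both collections and both references. If elastase is enriched even over six-day fish, try stricter gating when siblings produce events, and removal of the viscera otherwise. Look for elastase to fall without loss of the pineal signal.

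After sequencing, annotate the leaders by tissue and distrust any run of genes from one unrelated organ. Draw candidates from the first 150 or more, and admit them to the panel only when in situ hybridization shows them in the pineal of intact larvae.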